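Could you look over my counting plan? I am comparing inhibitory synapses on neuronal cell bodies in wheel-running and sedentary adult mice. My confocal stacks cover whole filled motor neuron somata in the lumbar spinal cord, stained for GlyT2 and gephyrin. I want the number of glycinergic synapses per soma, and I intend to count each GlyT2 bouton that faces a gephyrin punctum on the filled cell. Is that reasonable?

Yes, go ahead. Requiring gephyrin causes trouble on neocortical pyramidal somata, where perhaps a fifth to a third of GABAergic synapses lack detectable signal, although reports are mixed. You are counting spinal glycinergic synapses, whose receptors depend on gephyrin for their clustering, so it is an appropriate marker.

Count GlyT2 boutons with gephyrin at the somatic interface, inspecting every plane and applying the same criteria to both groups. Check in a few stacks that staining is even with depth, then compare counts using the mouse as the unit.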